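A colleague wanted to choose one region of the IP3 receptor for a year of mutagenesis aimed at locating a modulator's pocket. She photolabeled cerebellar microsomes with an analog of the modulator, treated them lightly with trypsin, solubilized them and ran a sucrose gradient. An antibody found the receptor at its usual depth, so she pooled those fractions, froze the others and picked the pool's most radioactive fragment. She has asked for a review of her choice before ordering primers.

The primers should wait, because her result ranks only the fragments that stayed with the complex. A nicked receptor may release a whole domain in detergent. At constant shape and density, sedimentation scales roughly as mass to the two-thirds power, so losing 12% of the mass slows it by only about 8%. Her antibody follows only pieces bearing its epitope. The best candidate could be in the tubes she froze. Evidence for shedding rests on one fragment of another protein, but she can check her own system as follows.

1. Run matched gradients of undigested material and of digests labeled with and without excess modulator.

2. Put every fraction and the pellet on gels, detecting both radioactivity and protein.

3. Identify competable bands at every depth by mass spectrometry or N-terminal sequencing. This search matters most. Receptor fragments near the top may travel with other proteins that bind the modulator, so neither position nor competition identifies them.

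4. Measure each fragment where it sediments. Its specific labeling per unit mass is the label-to-stain ratio without competitor minus that ratio with competitor.

5. For shares of total label, sum each fragment's competable signal across all fractions, correcting for the proportion loaded. If shed regions hold a fraction f of the receptor's label, multiply peak-only shares by (1 − f). Without f, she can describe only the peak.

6. Check the total against label in undigested receptor. Also label and digest purified receptor and load it directly on a gel. Labeled bands seen there but missing from her pool suggest shedding, although purification can change labeling and cleavage.

7. Map labeled and unlabeled fragments together, grouping precursors with products. Unlabeled overlaps narrow the candidates, though ends estimated from mobility are approximate.

She can then choose where to mutate, remembering that labeling also reflects crosslinking efficiency and that distant regions may line one pocket.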